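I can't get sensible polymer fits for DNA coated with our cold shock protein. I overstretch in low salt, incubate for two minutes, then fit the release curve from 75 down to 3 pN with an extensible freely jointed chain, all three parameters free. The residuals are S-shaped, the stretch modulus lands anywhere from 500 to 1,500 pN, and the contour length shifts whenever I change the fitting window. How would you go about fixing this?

Most likely you are fitting one polymer to a tether whose composition changes during release. Overstretching leaves a mixture of duplex and ssDNA, and the strands reanneal as force falls. Protein binding may also change with force, while three correlated parameters absorb the mismatch. If your protein couples the slack strand to the taut one, they also share the load, shortening the tether without compacting either.

- Remove the complementary strand first. Use DNA attached through both ends of one strand, melt it fully under gentle flow in low salt, and confirm that the duplex plateau is gone.
- Fit bare ssDNA in your assay buffer, starting with 15 to 60 pN to avoid hairpins. Expect roughly 0.56 nm per nucleotide, a 1.5 nm Kuhn length and an 800 pN modulus.
- Add saturating protein and wait until extension stops changing. Fix the modulus at the bare value and fit only the two lengths.
- Pause for 30 to 60 seconds at several forces, then stretch again. Creep or hysteresis means you need slower steps and their equilibrated endpoints.

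For existing data, try summing duplex worm-like chain and ssDNA extensions with independently fixed elastic parameters, over a range with little reannealing. The fitted ssDNA fraction will be approximate because coating and any load sharing also change length.

Trust the fit once residuals are flat and parameters survive changes of window. Otherwise, report the extension difference between coated and bare single strands against force, which needs no polymer model.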